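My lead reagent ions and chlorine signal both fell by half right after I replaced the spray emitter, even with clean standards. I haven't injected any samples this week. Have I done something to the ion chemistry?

Probably not. When the reagent ions and chlorine signal fall together straight after an emitter change, the likeliest explanation is that fewer lead ions are being made or reaching the inlet. Divide the chlorine signal by the reagent signal and compare with your last good run. If both have halved, that ratio is unchanged, which suggests the chemistry is fine.

Check the tip position first, since a shift of a millimetre or so can matter. Switch off the high voltage, let nearby parts cool, and restore the old distance, angle and protrusion. Then adjust in small steps while watching the lead nitrate ion, turning the voltage off for any hands-on moves. A signal that climbs sharply with position gives you your answer.

Next, suspect the spray itself. A new tip may have a slightly different opening and need a different voltage, so step about 100 V at a time either side of your usual setting and choose the middle of the stable range. A flickering signal or spray current suggests a bubble, poor electrical contact or a leaking fitting. Refill or purge the emitter, reseat the connection, and allow 15 to 20 minutes to settle.

If the signal stays low, inspect the tip under magnification for chips or dried salt, and confirm that it is the same size as the old one. Trying another emitter is usually quicker than rescuing a doubtful one. If you also made new spray solution, go back to the previous batch or remake it. Should two emitters and good solution give the same result, check whether the plasma outlet or a gas line was nudged, then clean the inlet.

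Leave the plasma and mass spectrometer tuning alone while you do this, and recalibrate once the signal is steady. Even half the sensitivity is usable if your lowest standard still passes. When you find the best position, photograph it and note the voltage and spray current for next time.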